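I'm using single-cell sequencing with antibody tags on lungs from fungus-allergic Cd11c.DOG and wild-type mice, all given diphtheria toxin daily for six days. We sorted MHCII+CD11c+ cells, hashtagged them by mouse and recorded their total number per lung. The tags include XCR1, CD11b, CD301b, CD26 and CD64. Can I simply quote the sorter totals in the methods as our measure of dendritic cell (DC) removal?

Use your tags, because those totals may stay flat despite effective depletion. Inflammatory DCs can expand past control levels, numerically replacing the lost conventional DCs even within the CD11b+ fraction.

After excluding macrophages by their overall profile, annotate XCR1+ cDC1s, CD26-high CD301b+ (Mgl2+) cDC2s and CD26-low CD64+ inflammatory DCs. Multiply each subset's share of all that mouse's sequenced cells by its lung total. Quote 1 − (mean transgenic count / mean wild-type count) for the two conventional subsets. Evidence for the offset is limited, so check your inflammatory DC counts too.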